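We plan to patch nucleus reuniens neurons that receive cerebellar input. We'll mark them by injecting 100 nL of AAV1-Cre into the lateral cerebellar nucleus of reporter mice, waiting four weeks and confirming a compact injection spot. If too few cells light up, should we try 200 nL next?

You would be identifying a cell's input from where you put a label weeks earlier. Anything that can move and leave a lasting mark may turn up where its supposed source never reached. In PET cell tracking, radioactive metal from dying cells settles in bone and mimics their arrival there.

Your mobile material is the vector, and extra volume could give you more cells with the wrong input. Even with a compact spot, AAV1-Cre can infect parabrachial neurons, probably by flowing along the superior cerebellar peduncle, and these label reuniens and the amygdala themselves.

Try retrograde tracing from reuniens next, to see whether the projection exists. If it does, keep injections small and dorsal, inspect the whole ipsilateral parabrachial nucleus in every mouse, and discard recordings from those with substantial direct infection.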